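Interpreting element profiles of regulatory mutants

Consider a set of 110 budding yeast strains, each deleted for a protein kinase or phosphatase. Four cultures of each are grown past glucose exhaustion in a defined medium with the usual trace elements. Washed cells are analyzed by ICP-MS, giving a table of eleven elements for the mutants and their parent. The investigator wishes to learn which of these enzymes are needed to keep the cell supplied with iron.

Select strains with high molybdenum as well as those with low iron or low copper. Although yeast does not need Mo, it can rise when high-affinity iron uptake fails, even as Fe, Cu, Co, Mn and Zn remain normal. A search confined to iron, or to metals expected to compensate, may therefore discard the desired mutants.

After correcting for biomass and plate, score each element as Z = (strain value − reference median) / robust standard deviation. Start with thresholds of +3.5 for Mo and −3.5 for Fe or Cu, accepting any one. All three matter because Fe or Cu does fall under some conditions, and support for the Mo-only profile is confined to one screen in synthetic medium. Verify it locally with FET3, FTR1 and CTR1 deletions.

The first hypothesis for a high-Mo strain is iron deficiency, possibly through poor copper supply. Mitochondrial dysfunction comes next, particularly if potassium and manganese are low. Distinguish them by chelator sensitivity, iron-regulon induction, and growth on glycerol with and without added iron or copper.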